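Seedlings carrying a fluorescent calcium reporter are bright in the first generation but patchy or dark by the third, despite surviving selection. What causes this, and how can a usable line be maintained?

This is most likely transgene silencing, which often strengthens over generations and is encouraged by multiple or repeated insertions, the 35S promoter and very high expression. The resistance gene can stay active while the reporter shuts down, so survival on selection proves little.

Sow early and late seed side by side, image with identical settings, and check dark seedlings by PCR. A reporter gene that is present but gives little transcript supports silencing.

To maintain a usable line:

- Return to the earliest bright seed and screen 10 to 20 independent lines if you can. Choose moderate, uniform fluorescence and 3:1 segregation, remembering that one locus can still contain several copies.
- Select parents by fluorescence every generation, and harvest them separately. If only homozygotes go dark, maintain hemizygotes and pick bright progeny.
- Bulk a large batch of early seed, store it cool and dry, and use that for experiments.

If every line fades, retransform using a native constitutive promoter, such as UBQ10 in Arabidopsis. An rdr6 or sgs3 background suppresses post-transcriptional silencing, although it can affect development and antiviral defence. Recheck fluorescence after crosses to T-DNA mutants, whose 35S sequences can silence a 35S reporter.

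Before bulking, confirm that the line still reports calcium with a pulse of ice-cold water or 1 mM ATP.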